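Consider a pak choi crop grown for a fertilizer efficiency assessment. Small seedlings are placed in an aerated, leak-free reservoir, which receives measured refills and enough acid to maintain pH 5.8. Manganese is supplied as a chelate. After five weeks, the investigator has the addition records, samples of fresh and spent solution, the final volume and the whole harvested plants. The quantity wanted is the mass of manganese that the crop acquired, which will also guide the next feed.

The usual estimate equates uptake with depletion, and its flaw is that it allows manganese only two destinations, the water and the plant.

To see the consequence, let I be total input, found by summing measured concentration times volume over the first fill, refills and pH adjustments. Let C and V be the final solution concentration and volume, U the uptake, and X whatever ends up elsewhere. Neglecting the small amount in the seedlings, conservation of mass gives

I = U + CV + X.

Depletion is therefore

D = I − CV = U + X.

For most elements X is small, so D approximates U. For Mn, X/D ranges from zero to above one half, and at one half D is already double the true uptake. High values are possible with chelated Mn at pH 5.8 while other budgets close. The mechanism has not been established.

Water data thus leave one equation with two unknowns. They show only that U ≤ D, and no constant multiplier can recover U.

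An independent measurement is required. Divide the entire plants into young leaves, mature leaves with their stalks, and roots. Obtain the dry mass m and concentration c of each, giving

U = Σ(m × c).

Leaf ages are separated because older leaves can be several times richer. Roots are measured because assigning X to them would simply restore the original assumption.

Recovery then follows as

R = (U + CV) / I.

Evaluate R for several elements and crops. Volume or drying errors move all elements together, while one value above 1.1 suggests excess in the fresh solution. Low Mn among values of 0.9 to 1.1 suggests a specific loss, to be reported as unaccounted for.

Lastly, each liter transpired must supply the growth that accompanies it. Hence refill concentration (mg/L) equals target whole-plant concentration (mg/g) times measured dry growth per liter transpired (g/L). Reduce accumulating elements, and raise Mn only on tissue evidence.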